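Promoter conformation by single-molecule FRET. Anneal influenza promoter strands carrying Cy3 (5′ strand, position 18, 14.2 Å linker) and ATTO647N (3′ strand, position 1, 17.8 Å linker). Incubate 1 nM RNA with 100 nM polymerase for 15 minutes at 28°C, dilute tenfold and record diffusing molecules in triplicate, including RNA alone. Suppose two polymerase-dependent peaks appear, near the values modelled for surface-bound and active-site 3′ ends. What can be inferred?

The bound promoter occupies at least two conformations, most reasonably assigned to a 3′ end on the polymerase surface and a 3′ end in the active site.

Both peaks depend on polymerase, so neither is simply free RNA. After dilution the RNA is at 100 pM, low enough for bursts to represent individual molecules. Agreement with two separately modelled positions then supports the assignments.

Could restricted dye rotation in the active site mimic a change in distance? That would require the dyes to be held at a persistently unusual relative angle. Both are on long, flexible linkers, and the donor sits outside the cavity, in much the same environment in either state. Even with the acceptor completely fixed, a freely rotating donor confines the orientation factor to between 1/3 and 4/3. Because distance depends on its sixth root, the error would be roughly 12% at most in that case, and smaller with some acceptor motion. Orientation would also have to place the extra peak, by coincidence, where the structural model predicts one. It limits the precision of the distances but is a poor explanation for the pattern.

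The peak areas give approximate proportions of the two states, with the triplicates providing the uncertainty. Since the peaks are resolved, each state persists for at least about the millisecond a molecule takes to cross the focus, and any exchange between them is slower than that.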